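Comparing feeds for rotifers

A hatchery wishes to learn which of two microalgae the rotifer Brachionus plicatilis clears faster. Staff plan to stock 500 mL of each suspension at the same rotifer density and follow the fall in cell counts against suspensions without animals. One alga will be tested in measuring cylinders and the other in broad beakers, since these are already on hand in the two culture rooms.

A clearance estimate arises from animals meeting and removing cells, so it reflects their surroundings as well as their food. Young Daphnia magna and Moina micrura swim and clear algae more slowly in taller, narrower vessels of equal volume, even when oxygen and animal-free counts agree. That finding covers ample green algae in intermittently shaken water roughly 3–6 cm deep and 7–10 cm wide. Whether rotifers respond likewise is an open question, but this plan could not distinguish a vessel effect from a feed effect.

Test both feeds in identical vessels with the same fill and mixing. If that is impossible, first choose the smallest difference that matters. Using one alga, run six grazed and six animal-free vessels of each type simultaneously, matching rotifer size and density, food, light and mixing. Calculate clearance as volume × ln(final control count/final grazed count)/(animals × time).

Add replicates if the result is unclear. Mix vessel types only if the confidence interval rules out a difference that large, and otherwise test both feeds in beakers.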